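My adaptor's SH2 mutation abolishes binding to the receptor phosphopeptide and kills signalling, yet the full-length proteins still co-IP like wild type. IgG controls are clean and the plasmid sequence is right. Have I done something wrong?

Probably not. A co-IP only shows that two proteins share a complex. Most likely another adaptor domain or a bridging protein holds them together, while signalling needs the SH2 contact specifically. Overexpression can also hide a real loss of affinity.

Repeat the co-IP near endogenous expression, with and without ligand, keeping fresh vanadate in the lysis buffer. Include a receptor with the docking tyrosine changed to phenylalanine. If binding persists without stimulation or that tyrosine, you have a phosphorylation-independent association, which you can map by deleting the adaptor's other domains.

If the mutant loses binding at lower expression, abundance was masking the defect. If its binding still needs that tyrosine, it may be pairing with endogenous adaptor, so try knockout cells.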